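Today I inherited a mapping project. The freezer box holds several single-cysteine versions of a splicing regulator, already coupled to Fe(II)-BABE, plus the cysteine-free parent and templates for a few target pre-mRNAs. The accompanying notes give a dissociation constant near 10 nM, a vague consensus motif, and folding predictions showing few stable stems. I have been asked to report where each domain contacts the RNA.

A rushed map would mark places the protein can reach on empty RNA as though they were its normal contacts. With such a vague motif, a purified reaction invites scattered cutting. My instinct is to exclude extract because it scavenges radicals, yet a little may clear the background, probably by letting other proteins claim the weak sites. That is the choice that matters most.

I will pick the target with the fewest binding sites, since multiple registers could spread the signal. After a brief heating to 95°C and snap cooling, it goes in at 0.1 µM, in about 33 µL of 20 mM HEPES-KOH, pH 7.4, with 100 mM KCl and 2.5 mM MgCl₂.

That volume will include 9% (v/v) splicing-competent nuclear extract. I cannot borrow reticulocyte lysate, because its catalase would consume my peroxide. I will also put in 1 mM ATP and 20 mM creatine phosphate, without knowing whether they are essential.

The tight affinity tempts me to economize on conjugate, but saturation in buffer says little about extract. I will start at 0.9 and 1.2 µM and titrate from there. Mock-conjugated parent protein gets the same extract.

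Binding takes 30–45 minutes at 30°C, followed by 5–10 minutes of chilling. Then I add fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%. After 10 minutes on ice, I stop with an equal volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol, and isolate RNA for primer extension.

Having normalized to unchanging background bands, I will divide each intensity by the parent's. Anything from 2 upward is strong, and 1.2–2 is weak and must be repeated.

The grounds for expecting improvement are slight, so I need a no-extract series too, and reproducible ratios will decide. Finally, I must confirm that the variants regulate splicing and that binding-surface or RNA-site mutations erase the cuts. My report will claim contact only, because cleavage cannot establish a regulatory role.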